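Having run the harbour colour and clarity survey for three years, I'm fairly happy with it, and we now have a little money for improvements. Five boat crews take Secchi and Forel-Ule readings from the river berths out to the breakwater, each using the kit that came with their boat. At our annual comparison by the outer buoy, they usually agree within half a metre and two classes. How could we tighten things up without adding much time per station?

I'd spend the money on five matching 21-class colour kits and identical 30 cm white discs, plus a reference kit stored in the dark. Two classes is a little loose, and agreement within one is realistic. Also extend your comparison to a river berth, because the outer buoy probably never tests the brown standards, and half a metre matters much more in murky water.

Before buying, lay the kits side by side. If any has only the Forel classes (1-11), it cannot register brown water, so leave its past readings out of colour trends. Then have every crew read every kit at both sites without conferring. Differences that follow the kit call for replacement, while those that follow the crew call for practice together.

For routine work, these changes add under a minute:

- Use weighted, low-stretch lines marked every 10 cm, and check them against a tape each season.
- Read from the shaded side without sunglasses, averaging the disappearance and reappearance depths.
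- Judge colour over the disc at half Secchi depth, with the scale shaded.
- Log the observer, kit, time, tide and sea state, and note when the disc reaches bottom.

Put those steps on a laminated card in each boat, and rotate crews among stations if you can, so that crew differences don't look like geography. If the kits already match and cover the full scale, a shared turbidity meter is a better buy. Should you replace them, read old and new together for about twenty stations across the colour range to keep your first three years comparable.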